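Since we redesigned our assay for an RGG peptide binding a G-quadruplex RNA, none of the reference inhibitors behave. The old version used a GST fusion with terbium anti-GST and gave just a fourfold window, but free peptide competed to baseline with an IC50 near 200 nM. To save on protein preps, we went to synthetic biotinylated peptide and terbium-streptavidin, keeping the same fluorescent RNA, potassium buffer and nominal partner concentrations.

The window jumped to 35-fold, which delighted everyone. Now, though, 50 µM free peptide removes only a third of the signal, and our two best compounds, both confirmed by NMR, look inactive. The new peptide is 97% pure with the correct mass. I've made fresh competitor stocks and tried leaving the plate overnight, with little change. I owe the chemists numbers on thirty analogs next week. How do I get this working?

The likeliest cause is streptavidin detection, which can give a bright but largely nonspecific signal with basic peptides and RNA, possibly by clustering up to four peptides. Moving biotin to the RNA may not help, so order FLAG-tagged peptide and terbium anti-FLAG now.

Meanwhile, on one plate, compare 0.25, 0.5, 1 and 4 peptides per streptavidin tetramer, adding excess free biotin after loading. Titrate free peptide at each ratio, adding competitor before the RNA and loaded donor meet. With either tag, choose conditions giving full displacement, an IC50 near 200 nM and little signal from a nonbinding RNA mutant, even if the window shrinks, then confirm both reference compounds.

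Include wells without biotinylated peptide. High signal there indicates peptide-independent background, so lower the RNA and add 0.01% Tween-20.

If neither tag passes in time, run the thirty analogs in the GST format, since fourfold is enough with Z′ above 0.5. It is your safest route for next week, so start that prep now if you have none left.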